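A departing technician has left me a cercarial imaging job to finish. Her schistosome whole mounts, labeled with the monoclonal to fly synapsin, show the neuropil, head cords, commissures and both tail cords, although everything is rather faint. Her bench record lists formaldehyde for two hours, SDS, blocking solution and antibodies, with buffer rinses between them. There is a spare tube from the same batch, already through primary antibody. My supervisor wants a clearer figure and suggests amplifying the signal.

A hastily amplified image could pass off missing label as missing nerves if the preparation had destroyed the epitope. That worry arises after Proteinase K, which impairs synapsin staining and often removes neural tubulin signal despite bright flame cells. With digested animals, I would start over, using 2 hours in 4% formaldehyde and 20 minutes in 1% SDS in PBS alone.

Her record, however, contains no protease, and she used the long fixation. All the expected structures are present too. I can treat this as ordinary weak signal and amplify as suggested.

I will wash the spare animals, add peroxidase-conjugated secondary at 1:100, and leave them for 2 hours at room temperature. After 2 hours of washing, I will develop them with fluorescein tyramide diluted 1:50. The permeabilization needs no change.

The reported gain in signal-to-noise is only qualitative, so I will view my slides beside hers and check that the cords stand out better against the background. Then I will collect the stacks for the figure.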